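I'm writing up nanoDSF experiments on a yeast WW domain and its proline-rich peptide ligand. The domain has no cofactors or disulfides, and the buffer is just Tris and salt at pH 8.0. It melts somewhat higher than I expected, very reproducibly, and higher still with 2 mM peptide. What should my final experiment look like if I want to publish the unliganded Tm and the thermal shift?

Make it a comparison of untreated and Chelex-treated material. A domain with no known metal site can still bring zinc through purification, inflating the baseline, and the peptide can supply metal that imitates a binding shift. Reproducibility excludes neither. The evidence is too limited to predict the effect in your sample.

Hold back half of each stock. Wash the resin in assay buffer until its pH stops drifting, then rock the domain, peptide and buffer separately with roughly 50 mg/mL for one hour. Collect the resin-free solutions in metal-free plastic and check pH and concentrations. Scan both sets, with and without peptide, in triplicate at identical protein concentration and heating rate.

If treatment lowers Tm by clearly more than the replicate spread, suspect metal. In that case, 1 mM EDTA should give a similar value, more Chelex should do nothing further, and one equivalent of the suspected metal should push Tm back up.

Publish the treated baseline, describe the treatment, and give the shift as Tm(treated, with peptide) − Tm(treated, alone). A shift that persists supports metal-independent binding.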